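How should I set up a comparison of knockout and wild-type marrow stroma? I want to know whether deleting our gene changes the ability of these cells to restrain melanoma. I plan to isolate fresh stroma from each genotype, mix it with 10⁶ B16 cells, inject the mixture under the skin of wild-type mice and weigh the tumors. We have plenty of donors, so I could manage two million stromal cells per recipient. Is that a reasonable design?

**Best answer:** Use 10⁵ stromal cells per recipient for the genotype comparison. In this model, one fresh stromal cell per ten B16 cells reduces tumor growth. At equal numbers the reduction is slight, and at your proposed two per tumor cell, growth resembles that of B16 alone. Your wild-type cells could therefore show no activity for the knockout to lose, and you might dismiss a gene that matters.

Here is how I would run it:

1. Flush marrow from each genotype and deplete the CD45-positive immune cells. Use what remains fresh, without further purification or expansion.
2. Give every recipient 10⁶ B16 cells.
3. Make your main groups tumor cells alone, tumor cells with 10⁵ wild-type stromal cells, and tumor cells with 10⁵ knockout stromal cells.
4. Add a group with 2 × 10⁶ cells from the same wild-type preparation. Labs differ in their results with this assay, so you need to confirm the dose pattern yourself.
5. Weigh the tumors at about two weeks. The pattern holds for you if the low wild-type dose gives smaller tumors than both the high dose and the controls. Expect partial suppression, with tumors still present.
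6. Compare the genotypes at a matched dose at which wild-type stroma suppresses growth. If the high dose does that in your hands, it is fine to use it.

**Follow-up:** Why would extra cells do less? Should I sort that out first?

**Reply:** The cause is unknown. The preparation contains several subpopulations, which might offset one another at high doses. It is also possible that a larger mass of injected cells helps the tumor engraft and masks the suppression. Your choice doesn't depend on the answer, because both possibilities favor using less stroma. Build the knockout comparison around one stromal cell per ten tumor cells.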